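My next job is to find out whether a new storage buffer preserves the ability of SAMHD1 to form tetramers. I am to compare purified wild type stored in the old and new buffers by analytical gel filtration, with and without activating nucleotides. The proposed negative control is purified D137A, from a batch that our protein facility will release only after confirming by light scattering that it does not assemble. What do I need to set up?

An early-eluting SAMHD1 peak appears when nucleotides occupy the allosteric sites and bring the subunits together as a tetramer. My negative control needs to show what the trace looks like when those nucleotides are present but assembly fails.

I do remember a reason to be wary of D137A. Overexpressed in cycling 293T cells with SAMHD1 knocked down, it partly depletes dNTPs, so it can mislead anyone using it to exclude depletion as the cause of a phenotype. Experience differs among labs. For that kind of work I would check dATP in my own cells and take D207N as the hydrolase-dead control.

Here, though, I have purified protein in a defined buffer, and the batch will be verified for the very property I need. There is no cellular pool in the argument. Nor would D207N be an improvement, since losing catalysis does not imply losing assembly.

So I will proceed in the usual way:

1. I will exchange both wild-type stocks and D137A into the same magnesium-containing assay buffer, spin out aggregates, and match their concentrations, because assembly depends on concentration.

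2. I will calibrate the column with size standards and run each protein without nucleotides to locate its unassembled peak.

3. I will incubate fresh aliquots with GTP and dATP, holding time and temperature constant because wild type consumes dATP.

4. I will run those aliquots under identical conditions, along with a nucleotide-only blank.

5. I will require wild type from the old buffer to shift to the tetramer position while D137A does not.

6. I will integrate the peaks from replicate runs and compare the tetramer fraction between storage buffers.

D137A stays as my negative control, and I will book the column for the day the batch is due.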